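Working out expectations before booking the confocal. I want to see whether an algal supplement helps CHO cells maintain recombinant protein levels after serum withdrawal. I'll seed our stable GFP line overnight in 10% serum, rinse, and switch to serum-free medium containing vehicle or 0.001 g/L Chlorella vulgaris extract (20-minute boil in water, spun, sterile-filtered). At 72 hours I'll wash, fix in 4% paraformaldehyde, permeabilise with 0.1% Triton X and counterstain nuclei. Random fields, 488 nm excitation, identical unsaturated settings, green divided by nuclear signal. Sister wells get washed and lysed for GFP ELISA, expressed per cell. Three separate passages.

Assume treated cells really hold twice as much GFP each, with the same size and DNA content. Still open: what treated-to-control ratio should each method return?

We begin with two units of GFP in each treated cell and one in each control, and follow them to the readout. The first wash removes floating cells and any GFP released into the medium. Serum withdrawal may leave different numbers attached, but both methods sample the attached population and normalise to it, provided we count cells for the ELISA after washing.

On the imaging side, paraformaldehyde anchors GFP before Triton opens the membranes. We may lose a little protein and some brightness, but losing the same fraction in both groups preserves the ratio. The same goes for GFP that has not matured into its fluorescent form. Equal cell size means an optical section samples a similar share of each cell, and equal DNA content keeps our denominator steady. On the ELISA side, lysis releases soluble GFP, a little stays with the debris, and the antibodies capture it whether or not it fluoresces. Nothing here suggests that those fractions would differ appreciably between groups.

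Could the extract add a signal of its own? Algae contain fluorescent compounds, but 0.001 g/L is only 1 μg/mL of total extract. Hot water extracts chlorophyll poorly, and it emits in the red anyway. Flavins do emit green, but they would be traces, followed by washing and permeabilisation. To turn a ratio of two into three, the residue would have to match a control cell's entire GFP signal, which is implausible. ELISA cross-reaction is similarly remote, since Chlorella has no GFP and we wash before lysis.

Finally, ordinary background could compress the imaging ratio. If it were a tenth of the control signal, we would read 2.1 divided by 1.1, or about 1.9, and background subtraction would correct that.

We should therefore expect a treated-to-control ratio of about 2 from both confocal imaging and the per-cell ELISA.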